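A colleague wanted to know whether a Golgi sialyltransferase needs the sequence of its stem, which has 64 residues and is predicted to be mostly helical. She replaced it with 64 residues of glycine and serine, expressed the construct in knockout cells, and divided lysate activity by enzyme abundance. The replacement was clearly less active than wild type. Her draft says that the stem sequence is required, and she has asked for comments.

The conclusion is premature, because equal residue counts do not control for length. A flexible chain can reach over twice as far as a helix, and linkers can fail by being too long as well as too short. One about half as long may preserve the activity that hers lost. She should test roughly 4, 35 and 64 residues beside wild type and judge from the best performer. One full rescue would show that activity does not need the sequence under these conditions. If none rescues, she should try lengths around the best.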